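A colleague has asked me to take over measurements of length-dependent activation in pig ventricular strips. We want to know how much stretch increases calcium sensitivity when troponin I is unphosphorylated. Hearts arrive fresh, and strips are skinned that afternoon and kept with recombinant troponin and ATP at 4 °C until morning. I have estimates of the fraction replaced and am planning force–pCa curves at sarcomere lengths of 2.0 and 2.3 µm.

The usual approach is to call exchanged strips unphosphorylated because the added protein was, but this overlooks both residual native troponin and a night spent with ATP. Kinases bound within fresh muscle probably phosphorylate the replacement even at 4 °C, without any cAMP being added. I could be stretching strips that average close to one phosphate per troponin I.

That estimate comes from sparse rat evidence, so I will check our exchanged strips by Phos-tag Western. If phosphate is appreciable, lambda phosphatase belongs between exchange and measurement, where there is little time for its work to be undone.

Each mounted strip will get three rigor washes, three more with 1 mM MnCl₂ and no EGTA, and an hour in that buffer with 3,000 units/mL enzyme at room temperature. Following three relaxing washes of ten minutes apiece, I will set the length and start recording. A parallel strip should still read below 0.1 mol Pi/mol when the second curve ends.

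Myosin-binding protein C and other proteins will also lose phosphate. I must confirm that my colleague does not need their native phosphorylation, because that would rule out this treatment.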